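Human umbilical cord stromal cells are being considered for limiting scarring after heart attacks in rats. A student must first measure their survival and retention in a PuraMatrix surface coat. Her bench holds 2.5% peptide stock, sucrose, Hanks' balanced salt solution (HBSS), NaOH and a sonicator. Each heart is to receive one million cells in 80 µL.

Leave the peptide unneutralized when adding the cells.

1. Why should she skip the base when the stock is acidic?

NaOH makes the peptide clump and increases cell death within minutes. Sonicating the clumps brings viability back, but the product is nearly gone from a beating heart within an hour. A lasting coat probably requires assembly to finish in place.

2. How should she make each dose?

She should thin the untreated stock by sonication and dilute 26 µL to 40 µL with enough concentrated sucrose to give about 10%. With the heart exposed, she gently adds the cells in 40 µL HBSS and spreads the drops. This yields about 0.8% peptide, within the 0.8–1.0% working range, at pH 4–5.

3. What would show that it works for her cells?

Marrow and amnion stromal cells withstand this acidity for an hour, but cord cells need their own check. Dead-cell staining should resemble saline controls at 10 and 60 minutes. Labeled cells must also remain on the heart after an hour in the closed chest, because a tilted slide can pass a gel that fails there.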